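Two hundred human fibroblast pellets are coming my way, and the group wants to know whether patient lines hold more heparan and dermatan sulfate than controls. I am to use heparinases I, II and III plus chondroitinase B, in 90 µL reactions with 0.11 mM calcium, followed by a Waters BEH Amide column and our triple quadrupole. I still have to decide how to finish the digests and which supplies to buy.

Two purchases matter here, and the first is EDTA. If I rely on heat alone, the enzymes will stop, but the column will lose separation relatively quickly on these calcium-containing digests. With EDTA it keeps resolving them. My grounds are accumulated bench observations with no matched control, and I am following them. Whether EDTA acts on free calcium or on metals in the flow path is unsettled, but the addition is the same either way.

The second is the filter plate. Shopping by cutoff could land me with polyethersulfone or polypropylene, both of which bleed PEG-like polymers heavily into water/acetonitrile. My selected transitions would not display those polymers, yet they can still suppress the signal. The 30 kDa cellulose plate runs clean, so I will request Millipore MSUN03010.

Each finished 90 µL reaction will get 10 µL of 25 mM EDTA, making 2.5 mM. After 10 minutes at 95 °C, I will centrifuge at 3364 × g for 5 minutes, send the supernatant through the cellulose with a second such spin, and inject it from glass as a 1:1 mixture with acetonitrile.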